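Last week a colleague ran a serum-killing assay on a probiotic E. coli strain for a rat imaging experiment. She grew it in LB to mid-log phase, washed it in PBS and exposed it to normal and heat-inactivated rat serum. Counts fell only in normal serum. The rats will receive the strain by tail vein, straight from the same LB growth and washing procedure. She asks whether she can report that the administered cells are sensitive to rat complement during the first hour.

Accept the LB-based assay and report the result once the ordinary checks below are complete.

Growth medium becomes a problem when broth cultures stand in for bacteria that have been living somewhere else. An oral probiotic leaves from the gut, and a strain that dies in serum after LB may multiply after growth in glucose minimal medium. That question calls for minimal-medium cultures and, ideally, uncultured fecal cells. Here, the bacteria entering the blood are themselves washed LB cultures. She has tested the relevant state, and an M9 culture would represent cells that the rats will never receive.

She should finish as follows.

1. Confirm that harvest density, washing and holding time match the dosing procedure, and calibrate optical density against colony counts.
2. Check that the normal and inactivated serum came from one pool, handled to preserve complement until use. Known sensitive and resistant strains should behave as expected in it.
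3. For each run, dilute the washed cells to about 10⁶ CFU/mL in PBS with calcium and magnesium. Mix one part cells with nine parts serum, incubate at 37°C, and plate at zero and one hour.
4. Calculate F = CFU(1 h)/CFU(0) for both sera. A value below one shows killing. If no colonies appear, report the detection limit instead of zero.
5. Estimate complement's contribution as log₁₀(F in inactivated serum/F in normal serum). A clearly positive value supports her interpretation.
6. Repeat with independent cultures on separate days, and show every run.

If the repeats agree, she can write that the dose, as prepared, is killed by rat complement in vitro within the first hour. The statement covers the injected cells. It does not measure clearance in the animal or describe bacteria that later grow in tissue.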